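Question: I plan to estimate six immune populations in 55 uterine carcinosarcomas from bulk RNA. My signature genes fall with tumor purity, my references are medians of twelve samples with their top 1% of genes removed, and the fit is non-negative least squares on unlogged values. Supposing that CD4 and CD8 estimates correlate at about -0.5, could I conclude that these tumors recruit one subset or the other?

Best answer: Two of your references look much alike, and the fit must divide a fixed amount of signal between them. Whenever rivals can fill the same slot, anything favouring one makes the other look weak. In cell-free protein synthesis, for instance, natural transfer RNAs can seize codons intended for laboratory-made ones, probably because chemical modifications give them an edge.

Your slot is the shared T cell expression, and the edge can come from a single gene. A tenfold larger residual counts a hundredfold, so whichever reference better fits a hugely expressed gene collects the shared signal. Across tumors, this can mimic either-or recruitment.

Treat r ≤ -0.3 as a suspected artifact of a few genes overexpressed in the tumors. They can be moderate in the references and so survive your trimming. Before interpreting or pooling the subsets, list each tumor's highest remaining signature gene, delete that whole list from every tumor and the references, and refit. Repeat until r exceeds -0.3, then report both correlations and the deleted genes. Because your stopping rule selects the final r, test any claim about recruitment with CD4 and CD8 staining.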